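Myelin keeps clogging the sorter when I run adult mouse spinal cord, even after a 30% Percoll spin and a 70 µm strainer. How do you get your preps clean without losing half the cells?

My best bet is that the gradient is overloaded, because spinal cord carries far more myelin for its weight than brain. Give each cord its own 10 to 15 mL of 30% Percoll and resuspend the pellet evenly through it. Make the isotonic stock first, with nine parts Percoll to one part 10x PBS, then dilute that to 30%. Spin at about 700 g for 20 minutes at room temperature with the brake off.

The next suspect is carryover when you collect the cells. Aspirate the myelin cap completely, then remove the liquid from the top down without pouring. Move the pellet to a fresh tube with a clean tip, because myelin clings to the wall and washes straight back in. Wash in at least 10 mL, since leftover Percoll stops cells pelleting and is an easy way to lose them.

The third possibility is DNA from dead cells gluing small fragments together. Include DNase I at about 50 to 100 µg/mL during dissociation, in buffer with magnesium and calcium, and triturate gently. Save the EDTA for the final sort buffer, as it inhibits DNase. Filter through a pre-wetted 35 to 40 µm mesh immediately before sorting, rinse the mesh, and run the sample dilute through a 100 µm nozzle. A 70 µm strainer passes clumps big enough to block it.

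To tell these apart, look at a drop under the microscope after the spin and again just before sorting. Abundant refractile rings and fragments mean overload or carryover, while stringy clumps that develop on standing mean DNA. Count cells at both points to locate your losses, and use tubes precoated with BSA.

If it's still dirty, use myelin removal beads on a magnetic column, which usually costs some yield and can take oligodendrocytes too. For microglia alone, CD11b bead enrichment gives a much cleaner sort. For neuronal transcriptomics, I'd switch to nuclei, since adult neurons survive dissociation poorly.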